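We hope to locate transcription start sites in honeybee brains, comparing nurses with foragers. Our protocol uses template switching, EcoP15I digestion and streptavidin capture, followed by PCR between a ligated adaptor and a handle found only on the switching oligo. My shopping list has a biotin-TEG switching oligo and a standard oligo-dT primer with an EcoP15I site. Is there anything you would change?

Yes, add 5′ biotin-TEG to the oligo-dT primer too. Left plain, it can generate byproducts that contain its own sequence and take reads away from your start sites. The modification suppresses these. Although your beads will then also collect poly(A) ends, those pieces lack the switching oligo's handle and should drop out during PCR. How much you will gain is uncertain, as the evidence is sparse. Sequence a small batch first and, before any filtering, measure the proportion of reads showing the primer sequence on either strand.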